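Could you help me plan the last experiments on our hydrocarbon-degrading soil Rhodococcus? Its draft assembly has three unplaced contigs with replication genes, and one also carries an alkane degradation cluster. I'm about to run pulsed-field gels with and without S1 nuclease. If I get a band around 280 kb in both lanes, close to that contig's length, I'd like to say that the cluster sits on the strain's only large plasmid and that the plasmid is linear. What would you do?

The customary reading is that a band unmoved by S1 is one linear plasmid, but the gel proves neither the number nor the shape. Some circles band untreated. A circle can also wait in the well and join a similarly sized plasmid after S1. That masking isn't established for Rhodococcus, but your word "only" makes it worth checking.

First, make a unique probe for each of your three contigs, using the degradation cluster for its own contig if it occurs nowhere else. Make sure they don't cross-hybridize.

Next, run equal amounts of untreated and S1-treated DNA and blot everything, wells included. If one probe marks the 280 kb band in both lanes while another moves there from the well, you have two plasmids. The cluster probe tells you which carries your genes.

Then cut that plasmid once, far from its putative ends. A circle will give a single fragment of about 280 kb. A linear molecule will give two smaller ones, though your probe may light up only one.

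Take the shape from that digest, and write "only large plasmid" if the blots and assembly agree on just one.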